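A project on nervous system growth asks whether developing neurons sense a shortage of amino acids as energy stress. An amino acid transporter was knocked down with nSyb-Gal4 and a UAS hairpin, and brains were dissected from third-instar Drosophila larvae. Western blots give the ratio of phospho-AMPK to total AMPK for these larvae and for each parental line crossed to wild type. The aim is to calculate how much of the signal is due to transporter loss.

Only the knockdown larvae are expressing a hairpin, so they differ from both controls in two ways. In adult heads, neuronal expression of even a targetless hairpin can roughly double or triple phospho-AMPK relative to tubulin. That evidence is narrow and does not cover larval brains or phospho-to-total ratios, so the contribution here must be measured.

On a log2 scale, write the baseline as b, the contribution of hairpin expression as h, and that of transporter loss as t. Parental controls measure b, while knockdowns measure b + h + t. Subtraction leaves h + t. Another transporter hairpin supplies the same inseparable sum.

Solving for t requires larvae that measure b + h. Make them by crossing nSyb-Gal4 to a luciferase hairpin of matching design, vector, landing site and background. Using mean log2 signals:

h = luciferase − driver-only

t = knockdown − luciferase

Raise and blot the groups together, including the parental controls and two or three driven hairpins against unrelated genes. Test t against zero and report 2^t with its confidence interval. If the knockdown clearly exceeds the range of control hairpins, verify it with tissue-specific CRISPR.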